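Conversion factors describe the cases used to establish them, and make other cases seem more similar than they are.

A warming chamber set to give C57BL/6J mice a fever-range temperature overheats C58/J mice. Their hyperactivity may add heat, though this is untested. The setting assumes the first strain's gap between air and body temperature.

An antibody assay can detect a smaller share of egg allergen in cookies at trace levels than at high levels, for unknown reasons. Correcting with a concentrated reference then understates traces. Both errors come from exporting a calibration.

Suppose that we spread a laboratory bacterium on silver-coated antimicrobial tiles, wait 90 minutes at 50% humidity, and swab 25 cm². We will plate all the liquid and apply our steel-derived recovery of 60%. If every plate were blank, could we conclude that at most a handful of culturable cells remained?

The inference needs a factor to hold outside its source class. If recovery is lower there, the correction supplies too little.

| Calibrated on | Applied to | Error |
|---|---|---|
| Usual strain | C58/J | Body heat understated |
| Concentrated reference | Trace sample | Allergen understated |
| Inert steel | Silver coating | Survivors possibly understated |

We could thus call a tile nearly sterile when it isn't.

Copper gives grounds for concern. Contact plating there can yield 100–1,000 times the swab count, despite near agreement on steel, probably because damaged cells revive on gel but cannot withstand swabbing. For silver this is only a suspicion, and copper's factor cannot be borrowed either.

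Use both methods on separate, equal areas of tile and steel. A wider log gap on the tiles would indicate a coating-specific effect. Until then, report only "below detection by swabbing".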